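**Comparing like with like**

A fly geneticist would naturally assume that larger patches of slow-growing Minute cells in a developing wing mean that a treatment has rescued them. Yet these cells cover more tissue in females, for unknown reasons, so a female-rich batch can imitate rescue. In general, changing what gets sampled can pass for changing the system.

*Worked case*

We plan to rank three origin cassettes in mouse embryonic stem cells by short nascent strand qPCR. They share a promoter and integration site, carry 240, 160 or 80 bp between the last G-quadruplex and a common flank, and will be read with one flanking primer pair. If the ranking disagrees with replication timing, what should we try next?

Here too, the groups are sampled differently, and each reading will lean towards whatever its sample favours. Amplicon position corresponds to sex ratio, with shorter cassettes read nearer the motifs. In chicken cells, moving less than 200 bp closer can about double the signal. For mouse cells this is a suspicion, but the shortest cassette may be overrated.

Flies can be sorted, whereas matching positions takes new primers. Centre amplicons 330 bp from the last required motif, which is 90, 170 and 250 bp into the respective flanks. Calibrate each pair on that line's genomic DNA, then run every pair on every cassette and plot enrichment against distance. If position explains the ranking, the profiles should overlap.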